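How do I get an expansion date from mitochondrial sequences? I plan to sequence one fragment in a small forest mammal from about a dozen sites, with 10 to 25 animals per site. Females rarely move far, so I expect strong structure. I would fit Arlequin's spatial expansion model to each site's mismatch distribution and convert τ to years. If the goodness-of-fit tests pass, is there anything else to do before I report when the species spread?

Best answer: Yes, look at the curves first. The model allows only one expansion peak besides the expected peak at zero. In strongly structured grey mouse lemur populations with two nonzero peaks, it passes its test while reproducing just one. τ follows whichever peak dominates at each site, so the dates differ severalfold. How far this carries to other species isn't established, so check your own data.

1. Overlay the observed and fitted distributions for every polymorphic site with ten or more sequences, then for the pooled region. Single sites are ragged and may show just one nonzero peak. Pooling shows both more clearly but adds between-site differences, so look for a peak that the pooled fit misses and that also occurs within sites.

2. If you find one, report both peaks and which one τ follows at each site. Do not average τ or read its spread as an order of colonization.

3. Simulate successive expansions before interpreting τ. You can use SPLATCHE, modified to fill one grid and then seed an empty one with 50 founders. Workable settings are 50 × 50 demes (local populations), carrying capacity 50, migration rate 0.1 and growth rate 0.2. Take the times from your peaks, sample within single demes, and compare your data by eye with the mean and 95% envelope of 1,000 replicates. Inspect individual replicates too, because they sometimes lose a peak. Since you chose the times, a match shows only that two expansions could produce the pattern. The older peak might instead reflect the divergence of old lineages that later met again.

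4. Date each observed peak provisionally as years = mode × g/(2μL). Here mode is the peak's position, g is generation time in years, μ is the mutation rate per nucleotide per generation, and L is sequence length. Give ranges across sites and plausible rates.

If the fitted curves capture every recurring peak, go ahead and use τ in the conventional way.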